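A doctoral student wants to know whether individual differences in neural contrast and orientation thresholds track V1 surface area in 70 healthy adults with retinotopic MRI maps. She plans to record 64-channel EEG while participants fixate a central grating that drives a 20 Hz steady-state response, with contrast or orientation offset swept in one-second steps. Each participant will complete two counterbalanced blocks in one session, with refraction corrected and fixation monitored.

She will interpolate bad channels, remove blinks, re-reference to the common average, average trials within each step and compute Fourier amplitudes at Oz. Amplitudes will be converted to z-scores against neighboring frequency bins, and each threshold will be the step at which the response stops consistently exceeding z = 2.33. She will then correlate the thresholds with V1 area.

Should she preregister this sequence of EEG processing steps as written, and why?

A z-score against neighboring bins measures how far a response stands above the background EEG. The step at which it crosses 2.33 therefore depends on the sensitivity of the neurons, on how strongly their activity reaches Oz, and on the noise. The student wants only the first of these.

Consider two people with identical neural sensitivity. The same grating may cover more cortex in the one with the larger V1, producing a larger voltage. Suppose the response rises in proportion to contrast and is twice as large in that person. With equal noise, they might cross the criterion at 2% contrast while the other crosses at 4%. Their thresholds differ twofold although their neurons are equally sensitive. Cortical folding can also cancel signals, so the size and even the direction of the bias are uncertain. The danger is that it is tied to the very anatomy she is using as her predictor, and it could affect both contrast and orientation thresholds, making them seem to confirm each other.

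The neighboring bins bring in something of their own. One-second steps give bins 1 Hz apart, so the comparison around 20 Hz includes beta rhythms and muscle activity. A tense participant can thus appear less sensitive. How much of that noise depends on her reference? The common average leaves much of the shared posterior background at Oz and can import artifacts from distant channels. A central grating should give a compact response near Oz, so subtracting the surrounding electrodes would cost some signal but could cancel proportionally more noise. Her z-scores depend on that ratio, so they could rise even as the voltage falls. Keeping the common average therefore risks needlessly unreliable thresholds, which would weaken any correlation with V1 area.

She should not preregister the sequence as written. I would have her first run a pilot that references Oz to the mean of O1, O2, POz and Iz, after repairing bad channels, and compare z-scores and agreement between the two blocks with those from the common average. Unless it does worse, she should register the local reference. Since anatomy can scale the response under either reference, she should also register a secondary analysis that adjusts the V1 correlation for amplitude at the strongest step.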